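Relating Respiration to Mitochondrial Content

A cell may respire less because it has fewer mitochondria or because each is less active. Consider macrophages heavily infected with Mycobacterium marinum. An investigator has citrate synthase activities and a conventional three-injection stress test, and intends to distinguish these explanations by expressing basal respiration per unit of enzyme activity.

The numerator must be secured first. In heavily infected macrophages, oxygen uptake following FCCP and rotenone/antimycin A may climb, sometimes surpassing baseline. Used as background, it makes working mitochondria appear inactive.

Each condition therefore requires parallel wells in which vehicle replaces FCCP. Their lowest normalized rates after rotenone/antimycin A are averaged and subtracted from the last baseline rate. Only then is the result divided by citrate synthase activity. Because the effect's generality is uncertain, a pilot should compare final rates under both schedules. Agreement justifies the conventional subtraction.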